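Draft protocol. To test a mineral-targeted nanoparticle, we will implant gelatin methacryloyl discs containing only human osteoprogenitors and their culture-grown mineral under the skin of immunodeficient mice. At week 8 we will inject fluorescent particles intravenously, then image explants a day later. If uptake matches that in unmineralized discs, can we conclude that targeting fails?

Comments. The comparison comes long after its two groups were made different, and time can abolish a contrast. Strong and weak T cell receptors, for example, can look identical overnight because their activation marker reaches a plateau. Your discs could converge through mineral loss, so equal uptake might condemn a working particle.

Without an osteoinductive factor, mineral in these gels is detectable in weeks 1–3 but can be resorbed after about week 5, though the evidence is limited. Revise as follows.

1. Inject and collect by week 3.
2. If week 8 is necessary, add BMP-2 to the target discs at implantation.
3. Confirm mineral by CT just before injection, and by histology afterwards, before interpreting poor uptake.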